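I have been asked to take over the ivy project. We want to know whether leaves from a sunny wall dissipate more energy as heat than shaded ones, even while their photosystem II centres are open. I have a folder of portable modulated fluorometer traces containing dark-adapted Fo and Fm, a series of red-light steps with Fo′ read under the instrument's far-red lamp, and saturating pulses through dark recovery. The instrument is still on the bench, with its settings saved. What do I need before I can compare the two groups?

Most people would start with the drop from Fo to Fo′. But only Fo′ was read under far-red, and a built-in lamp can brighten the measuring beam. The true drop is so small that a slight brightening could hide much of it.

So my first job is to put an inert fluorescent standard under the probe at the saved settings and find g, the signal with far-red divided by the signal without. A non-fluorescent blank will reveal any additive offset. If g differs from one, I will divide every far-red reading by it.

Next I will subtract photosystem I fluorescence from all readings, trying constants around 30% of Fo, and calculate NPQopen = (Fo/Fo′ − 1) × Fm/Fo.

I also want a second estimate, since quenching relaxes while centres reopen. Each recovery pulse gives F′ just before it and Fm′ during it, within a second. Using only fully reopened points, I will regress Fm/F′ − 1 on Fm/Fm′ − 1 for each leaf. The slope should match my direct NPQopen divided by Fm/Fm′ − 1. I cannot assume that ivy shares the Arabidopsis ratio.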